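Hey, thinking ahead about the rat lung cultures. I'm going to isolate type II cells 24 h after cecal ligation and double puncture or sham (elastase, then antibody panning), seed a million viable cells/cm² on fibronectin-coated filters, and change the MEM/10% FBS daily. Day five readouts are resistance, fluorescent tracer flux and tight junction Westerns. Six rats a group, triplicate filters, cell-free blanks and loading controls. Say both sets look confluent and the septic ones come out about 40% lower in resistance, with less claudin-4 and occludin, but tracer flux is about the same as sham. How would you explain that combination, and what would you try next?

Resistance and tracer flux measure different things. Resistance follows small ions, which pass largely through claudin pores, with some contribution from membrane channels. Fluorescent tracers are mostly too big for those pores and cross through rarer breaks in the junctional strands or through gaps in the sheet. Ion conductance can therefore rise while tracer flux hardly moves.

I did wonder whether septic cells might attach less well and simply build a monolayer with different geometry. But a 40% fall in resistance means about 1.7 times the conductance. Junction length per area scales with the square root of cell density, so geometry alone would need roughly three times as many cells. Poorer attachment would give fewer, larger cells with less junction, pushing resistance up. If it left holes, the tracer would go through them. With dense, matched seeding, confluent sheets and unchanged flux, attachment doesn't explain your result.

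The blots fit a change in the junctions themselves. Claudin-4 helps restrict ion movement across alveolar epithelium, so losing it could lower resistance without admitting larger molecules. Occludin has more of a regulatory role and is the weaker candidate for the electrical change.

Next I'd stain for both proteins alongside ZO-1 to see whether they are depleted at cell borders, and measure NaCl dilution potentials, with active transport inhibited, to look for altered paracellular selectivity. Keep the rat as your unit, averaging its three filters. To test cause, restore claudin-4 in septic cells and knock it down in sham cells, asking whether resistance follows while flux stays put.

My reading would be that sepsis leaves a change in tight junction composition that persists through five days of culture, making the barrier leakier to small ions while it still holds back larger solutes. Claudin-4 loss is the leading explanation, and the rescue is the experiment I'd prioritise.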